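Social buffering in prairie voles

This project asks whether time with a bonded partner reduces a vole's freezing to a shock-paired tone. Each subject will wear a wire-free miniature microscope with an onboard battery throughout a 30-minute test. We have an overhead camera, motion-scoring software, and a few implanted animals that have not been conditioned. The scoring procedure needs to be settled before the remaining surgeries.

Immobility indicates freezing only when it can be told apart from rest. An animal propping its headgear on the floor or wall may be doing either, and hand scoring cannot decide which. The evidence is qualitative and comes from mice, so test our voles directly.

1. Weigh the microscope, battery, baseplate, and cement together, because the neck bears all of them. Keep the assembly light, low, and centered.
2. Before further surgeries, film habituated, unconditioned voles for 30 minutes with and without the microscope. Include a side view, since propping can be invisible from above. This step matters most, because the design can still change.
3. Compare locomotion, immobility, and propping. If the device causes propping or adds immobility beyond daily variation, lighten or support it and repeat. Habituation is not known to solve this.
4. Calibrate the software only once posture is normal, or it will inherit the observers' uncertainty.
5. Report doubtful time separately and test the partner effect with it counted each way, since including it inflates freezing and removing it loses real bouts.
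6. If doubtful time stays common, measure freezing in separate, unequipped voles under the same protocol. Align imaging to tones, whose timing is certain.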